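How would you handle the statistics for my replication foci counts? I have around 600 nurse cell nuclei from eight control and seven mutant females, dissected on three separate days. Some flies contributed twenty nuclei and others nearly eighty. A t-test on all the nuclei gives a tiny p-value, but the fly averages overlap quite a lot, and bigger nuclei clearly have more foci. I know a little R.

I would use a negative binomial mixed model with fly as a random effect. Your independent replicates are the fifteen females, so the t-test on 600 nuclei greatly overstates the evidence.

With one row per nucleus and a unique ID for each fly, load glmmTMB and run:

`fit <- glmmTMB(foci ~ genotype + log(size) + factor(day) + (1 | fly), family = nbinom2, data = d)`

This handles the unequal numbers of nuclei. Day is fixed because three levels are too few to estimate a variance, and it works best if both genotypes were dissected each day. Add `(1 | chamber)`, again with unique IDs, if you recorded egg chambers. Check residuals with DHARMa, then exponentiate the genotype coefficient and its confidence limits to report a fold change.

Size matters because nurse cells grow as they endoreplicate, so compare matched egg chamber stages. If the mutation itself changes nuclear size, adjusting could hide part of its effect, so report the model with and without that term.

With fifteen flies, the model's p-value can be slightly optimistic. Cross-check with `lm(mean_foci ~ genotype + factor(day), data = fly_means)`, which is also a respectable simpler analysis. Plot the fly means over faint points for the nuclei. If the interval is too wide to be useful, dissect more females, scoring twenty to thirty nuclei each.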